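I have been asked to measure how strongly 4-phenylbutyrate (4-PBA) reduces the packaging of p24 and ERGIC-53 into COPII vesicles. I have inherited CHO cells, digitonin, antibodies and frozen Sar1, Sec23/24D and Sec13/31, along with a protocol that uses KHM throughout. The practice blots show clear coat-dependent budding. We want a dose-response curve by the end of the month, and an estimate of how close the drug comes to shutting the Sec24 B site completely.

The drug binds with only millimolar affinity, through arginines that recognize carboxylates. What other carboxylate is in my tube? KHM supplies about 110 mM acetate, which binds those same arginines. It could weaken cargo capture before I add any drug and make 4-PBA look less effective. Removing it comes first.

1. I will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. These cells need no sorbitol to bud.
2. I can permeabilize in KHM, but I must then wash and resuspend in chloride buffer. I will also exchange the coat stocks into chloride and balance sodium 4-PBA with NaCl.
3. Each 100 µL will contain permeabilized cells with 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. I will titrate the drug around 10 mM.
4. I will incubate for just 10 minutes at 37°C to limit post-ER contamination, then collect and blot the vesicles.
5. Parallel reactions with Sec24D L750W will define complete blockade.
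6. Because blockade lowers vesicle yield, I will divide each cargo's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these move together. Sec22b is a suitable reference only with Sec24A/B.
7. Ribophorin I and a reaction without coat will check membrane integrity. Calnexin, BiP, GRP94 and ERp57 cannot do that job, because blockade raises their corrected packaging severalfold.

I expect 10 mM drug to roughly halve packaging of both cargoes, and the mutant to leave a fifth to a quarter of p24 after correction, although my system may differ.

Neither acetate's affinity nor the size of its effect on budding is established. I will measure the interference by running chloride and acetate at equal ionic strength, each with and without drug.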